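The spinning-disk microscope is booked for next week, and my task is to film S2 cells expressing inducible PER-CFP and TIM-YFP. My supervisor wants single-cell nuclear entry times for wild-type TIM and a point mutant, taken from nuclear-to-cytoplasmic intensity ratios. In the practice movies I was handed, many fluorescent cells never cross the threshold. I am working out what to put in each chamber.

Filming will not remove a transport bottleneck. Those stalled cells might lack enough importin α1 for TIM to bring PER inside, although I have to test that. I will first image wild type with either untagged, constitutive full-length importin α1 or empty vector, starting at induction. If importin makes cells cross sooner or more often, I will compare both genotypes at one fixed dose, keeping unsupplemented chambers lest excess hide a defect. Since fly period seems insensitive to extra importin, I will not equate these times with clock timing without neuronal evidence.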